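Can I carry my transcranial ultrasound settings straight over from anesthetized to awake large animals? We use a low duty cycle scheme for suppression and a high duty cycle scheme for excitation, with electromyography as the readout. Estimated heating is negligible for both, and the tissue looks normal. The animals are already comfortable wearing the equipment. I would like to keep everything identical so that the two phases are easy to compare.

Plan on turning the intensity down, by a different amount for each animal. Your checks address injury, but an awake animal can be disturbed by a dose that does no damage. Most sheep may shake their heads or move abruptly at such settings, even with acclimation and a low duty cycle. Scalp sensation is a plausible but unproven explanation.

Before collecting data, try about ten seconds of the suppressive scheme on each animal. Separately, try five excitatory bursts. Whenever you see a reaction, reduce the intensity and try again until there is none. Write down the final values and match them in your off-target controls.

For sheep at 250 kHz, budget for roughly a third of the anesthetized intensity, or about 5 W/cm² in situ pulse-average. The evidence is limited, so let your own animals decide.

Suppression can remain detectable there, as a reversible contralateral decrease of a few percent. Check for it against randomized off-target and no-ultrasound sessions. If excitation produces an obvious jerk, suspect disturbance before claiming a motor response.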